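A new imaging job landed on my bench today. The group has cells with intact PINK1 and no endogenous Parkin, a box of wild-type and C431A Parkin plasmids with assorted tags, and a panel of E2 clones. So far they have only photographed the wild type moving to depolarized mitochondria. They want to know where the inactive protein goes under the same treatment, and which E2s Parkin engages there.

My first instinct is that C431A will stay cytosolic, since it cannot deposit ubiquitin for PINK1 to turn into more docking sites. But the tag can reverse that answer. GFP- or HA-tagged C431A is recruited poorly, whereas dimeric GST or oligomeric Ash restores visible translocation, probably because each molecule bound to scarce phospho-ubiquitin brings its partners along.

For localization, I will work in this order.

1. I will check each tag's oligomeric state, and use a small or monomeric one to ask whether recruitment needs catalysis.
2. I will compare wild type and mutant with both kinds of tag after three hours of depolarization, since wild type alone cannot reveal rescue.
3. I will add A320R, which disrupts phospho-ubiquitin binding and should abolish the rescue.
4. I will score over 100 cells in each of three experiments, alongside vehicle controls. Phos-tag gels can confirm Parkin phosphorylation.

For partners, I want that multivalency, because a true partner tagged with GFP can remain diffuse.

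1. I will coexpress Ash-Parkin C431A with each E2 fused to tetrameric Azami-Green. Ubiquitin transfer is blocked, and multivalent binding produces foci.
2. I will keep the E2's catalytic cysteine, since loaded ubiquitin stabilizes binding, and remove transmembrane anchors, which can distort organelles.
3. I will image before and after depolarization, because some fusions start out nuclear or punctate. Each cell's score is green intensity overlapping a mitochondrial marker divided by total green intensity.
4. I will check specificity with Azami-Green alone and binding-defective UBE2L3 F63R.
5. I will verify E2 loading, then test hits by ubiquitinating isolated damaged mitochondria with active Parkin across tenfold enzyme dilutions. Foci show binding, and some recruited E2s support little ubiquitination.

The rescue evidence comes from overexpression in one cell line, so my tag comparison must confirm it here. I will not claim normal kinetics or restored mitophagy.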